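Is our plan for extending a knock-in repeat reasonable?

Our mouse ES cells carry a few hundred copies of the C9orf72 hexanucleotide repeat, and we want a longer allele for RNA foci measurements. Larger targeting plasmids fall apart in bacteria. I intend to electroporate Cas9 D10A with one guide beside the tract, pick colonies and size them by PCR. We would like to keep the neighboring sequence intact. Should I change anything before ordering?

Best answer: Go ahead with D10A. Switching to wild-type Cas9 matters for triplet tracts such as FXN, where nicks may yield no expansions and an adjacent double-strand break can. Your repeat is C9orf72, where nicking does lengthen the tract, with gains outnumbering losses severalfold, while cutting often brings contractions and deletions. Nick in unique sequence close to the repeat, compare clones with parental DNA, and confirm longer alleles and their flanks by long-read sequencing. Outcomes are not uniform across labs, so check the yield from one plate before scaling up.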